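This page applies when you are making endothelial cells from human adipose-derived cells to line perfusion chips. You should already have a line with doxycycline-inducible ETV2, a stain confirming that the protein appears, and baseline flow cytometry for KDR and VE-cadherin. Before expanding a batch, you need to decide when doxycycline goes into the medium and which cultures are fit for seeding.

1. Set up parallel wells with one short pulse, two pulses, four pulses, continuous induction until harvest, and about ten days of induction followed by withdrawal. The comparison matters because extra exposure is not automatically harmless. ETV2 is transient in development, and in zebrafish muscle four inductions 12 hours apart eliminate the target reporter signal that one elicits.

2. Always retain both long treatments. Human cells can convert while ETV2 remains on, and withdrawal helps adipose-derived cells mature. The difference from fish is unexplained, and evidence on hours-long pulses in human cells is lacking, so your plate must decide.

3. Start and harvest all wells together, including doxycycline-treated cells without the construct. This separates ETV2 effects from culture age and drug effects.

4. Measure ETV2 after washout, since closely spaced pulses may merge into continuous exposure.

5. Score KDR, VE-cadherin, von Willebrand factor and viable cell number, because an early marker alone does not establish conversion. If signal fades, stain for apoptosis before adding more inducer.

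6. Adopt the schedule yielding the most viable, mature cells, and confirm that they hold a lining under flow.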